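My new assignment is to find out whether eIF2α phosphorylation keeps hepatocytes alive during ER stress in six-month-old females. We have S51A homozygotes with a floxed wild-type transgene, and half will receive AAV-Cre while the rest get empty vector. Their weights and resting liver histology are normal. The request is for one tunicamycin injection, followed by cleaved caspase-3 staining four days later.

I cannot assume the empty-vector mice will tolerate this. Their transgene may supply too little protein against the competing S51A form, sustaining everyday health while only postponing death under stress. That would shrink the apparent Cre effect.

I will add heterozygous carrier littermates with each vector, making the empty-vector heterozygotes my controls. Since lines may differ, I will pilot all four groups across the four days with humane endpoints, comparing signaling, injury, and survival. Collection provisionally moves to within 24 hours, and rescued homozygotes get analyzed separately.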